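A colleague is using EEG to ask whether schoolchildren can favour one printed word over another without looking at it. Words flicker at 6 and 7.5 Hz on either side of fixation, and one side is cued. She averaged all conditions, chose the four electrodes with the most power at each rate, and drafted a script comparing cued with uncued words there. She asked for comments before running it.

Replace the four-electrode comparison with a whole-scalp cluster permutation test. Attention can act ipsilateral to a word whose response peaks contralaterally, so even pooled selection may overlook it. The evidence is thin, so check the children's difference maps against their response maps.

At each rate, calculate cued versus uncued paired t-values everywhere, adding up adjoining values that share a sign and reach p < .05. Compare each absolute total with the largest absolute totals from at least 1,000 random sign flips of children's entire difference maps, then correct for both rates.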